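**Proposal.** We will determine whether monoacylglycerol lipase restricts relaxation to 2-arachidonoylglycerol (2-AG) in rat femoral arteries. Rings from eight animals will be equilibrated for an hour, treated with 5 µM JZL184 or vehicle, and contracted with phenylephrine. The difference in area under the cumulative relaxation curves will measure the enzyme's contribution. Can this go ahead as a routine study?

**Review.** The design defines a contribution as whatever changes under a single concentration of a blocker. If the blocker alters anything else on which the signal depends, that change is silently included. Neurophysiologists meet this with T-type calcium channel blockers, which also shrink the voltage spike that opens other channels, and so probably overstate their target's share of calcium entry.

Your signal depends on a steady contraction. In rat mesenteric arteries, JZL184 above 300 nM is said to cause relaxation by an unknown route, though supporting data are lacking. For femoral rings this is only a suspicion. If it holds, you could attribute a drug effect to the lipase, or have too little contraction left to measure.

Please let the inhibitor's effect on tone decide the highest permissible concentration. Begin with 300 nM for 40 minutes, which is enough to potentiate 2-AG in mesenteric vessels. Add a pilot in which contracted femoral rings receive only inhibitor or vehicle for the time needed to complete a curve. The traces should match, and if they do not, use less. Should potentiation be absent, verify enzyme inhibition or incubate longer before increasing the dose.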